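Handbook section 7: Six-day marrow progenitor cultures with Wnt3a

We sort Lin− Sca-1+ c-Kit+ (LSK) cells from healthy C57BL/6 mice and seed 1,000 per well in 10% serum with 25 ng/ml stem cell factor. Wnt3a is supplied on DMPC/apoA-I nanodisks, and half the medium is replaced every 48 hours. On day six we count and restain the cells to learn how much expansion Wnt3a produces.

1. **Plate buffer, empty-disk and loaded-disk wells from every sort.** This step matters most. Under these conditions, expect empty disks to raise both total cells and absolute LSK numbers above buffer. Comparing loaded disks only with buffer credits that growth to Wnt3a. HDL's reputation for restraining progenitors comes largely from mutant or fat-fed mice and LDL-stimulated cultures, and does not predict what disks alone do to normal cells.

2. **Match lipid composition, lipid dose, apoA-I dose and feeding schedule.** Loaded stocks can also contain empty particles, so match the whole preparation. Equalize residual detergent too, since it can affect growth.

3. **Titrate empty disks over all six days.** Their effect may vary with dose, and an overnight test can miss it.

4. **Report total and LSK counts.** LSK number equals viable cells multiplied by the LSK fraction of viable cells. A steady percentage can conceal a growing population.

5. **Calculate two ratios within each experiment.** Empty divided by buffer gives the carrier effect, and loaded divided by empty gives the added Wnt3a effect. Use paired comparisons across experiments, because baseline growth varies between sorts.

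6. **Assess growth and signaling separately.** Empty disks can expand cells without detectable β-catenin stabilization, so a negative blot cannot replace their wells.

7. **If measuring uptake, add an early harvest.** Report signal per cell within each gate, since extra divisions dilute label and can change the population.

The evidence for this carrier effect comes from one laboratory, and its mechanism is unknown. Measure it afresh if you change doses, drop serum or enrich the cytokine mixture, as even its direction may differ. The same applies to native HDL, human cells and treatment in vivo. LSK describes surface markers only, so transplant the cells before claiming more functional stem cells.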